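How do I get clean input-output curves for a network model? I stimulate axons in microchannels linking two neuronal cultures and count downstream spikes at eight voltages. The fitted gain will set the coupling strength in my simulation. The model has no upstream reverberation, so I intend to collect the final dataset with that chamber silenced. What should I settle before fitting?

Each count arises when channel axons fire and drive the downstream network, so your fitted gain depends on their excitability. Silencing upstream with tetrodotoxin can remove most evoked responses despite counterflow, probably by reaching those axons. You would fit falsely weak coupling while downstream spontaneous firing looked healthy.

Apply CPP and CNQX upstream instead, at 50 µM each. They block glutamatergic transmission and spare conduction. Hold the downstream fluid 2 mm higher and wait 20 minutes. Before fitting, verify against baseline that upstream evoked bursts are gone and downstream counts have held.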